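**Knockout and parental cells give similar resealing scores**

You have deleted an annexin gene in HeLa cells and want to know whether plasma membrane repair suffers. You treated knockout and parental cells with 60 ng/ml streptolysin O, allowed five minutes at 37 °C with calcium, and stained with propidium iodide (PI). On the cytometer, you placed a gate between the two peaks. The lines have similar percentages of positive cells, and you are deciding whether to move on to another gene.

This result argues only against gross failure. Partly resealed cells admit a little PI, which shifts the dim peak rightward or creates an intermediate population. A gate in the valley counts these cells as repaired. One mild dose with five minutes of recovery may also let slow cells catch up. Repeat the assay with a tighter gate, shorter repair and several doses.

1. Bind toxin on ice for five minutes at doses spanning 50–300 ng/ml, adjusted for your batch. Include no-toxin and calcium-free controls for each line.
2. Warm to 37 °C with calcium for **one to two minutes**, then return to ice. Add a five-minute set to help distinguish delayed from lasting failure.
3. Only now add PI, for a fixed five minutes. Dye present during wounding also labels cells that later reseal.
4. **Gate at the upper edge of the no-toxin negative peak.** Its 99th percentile, excluding already dead cells, is a reasonable choice. Check each line's baseline and hold the gate fixed across doses.
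5. At every dose, calculate the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above the gate with and without toxin.
6. Overlay the histograms and note any shift in the dim peak's median. Report intermediate and bright cells separately, defining bright by the calcium-free peak.
7. Compare the lines at doses where parental cells mostly reseal but are starting to fail.
8. Confirm similar permeabilization without calcium, ideally including a nonsaturating dose, because unequal wounding can mimic poor repair.

The evidence for this approach is limited, and results from other labs are mixed. Check it in your cells by applying both gates to the same files and imaging attached cultures. If repair is all-or-none and the dim peak overlies the no-toxin control, your original gate is adequate.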